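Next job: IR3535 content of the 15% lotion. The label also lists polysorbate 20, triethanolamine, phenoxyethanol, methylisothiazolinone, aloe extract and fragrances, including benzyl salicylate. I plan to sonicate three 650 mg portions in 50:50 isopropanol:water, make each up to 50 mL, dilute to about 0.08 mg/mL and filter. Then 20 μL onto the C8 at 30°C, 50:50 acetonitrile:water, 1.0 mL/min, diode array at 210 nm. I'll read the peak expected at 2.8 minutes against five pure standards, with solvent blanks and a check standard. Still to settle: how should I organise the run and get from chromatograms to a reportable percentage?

Calibrating a short isocratic run with pure standards assumes that the sample releases all its analyte, adds nothing under the peak and leaves nothing on the column. A simple solution meets those conditions easily, so the question is whether this lotion does.

Extraction should be straightforward, since IR3535 dissolves readily in aqueous isopropanol and the roughly 2,000-fold overall dilution leaves too little surfactant to alter its response.

Overlap matters more, because aromatics absorb strongly at 210 nm. Phenoxyethanol at up to 1% could add over 10% if it co-eluted, but it is less hydrophobic and should come earlier. Triethanolamine, methylisothiazolinone and most aloe components should run near the front. Benzyl salicylate will come much later and could add a small, broad peak to a subsequent injection, which a sufficient run time prevents.

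Your plan should work. First run one lotion extract for about 30 minutes to set the run time or wash step. Inject phenoxyethanol to confirm resolution of at least 1.5, and check peak spectra and a spiked portion for 98–102% recovery. Dilute extracts 1 to 25 in mobile phase, giving about 0.078 mg/mL, and discard the first filtrate. Run a blank, five replicate standard injections (RSD within about 1%), standards spanning 0.04–0.12 mg/mL, another blank, then duplicate samples bracketed by check standards agreeing within 2%.

Read concentration C in mg/mL from the purity-corrected line. Then % w/w = 100 × C × 1,250 divided by portion mass in mg, so 0.078 mg/mL from 650 mg gives 15.0%. Report the mean and standard deviation of the three portions.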